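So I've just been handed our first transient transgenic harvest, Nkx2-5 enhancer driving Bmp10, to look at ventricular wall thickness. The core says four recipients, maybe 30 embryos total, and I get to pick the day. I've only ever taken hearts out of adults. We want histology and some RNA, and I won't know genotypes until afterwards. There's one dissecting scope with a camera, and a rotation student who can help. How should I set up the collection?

I'd collect at E13.5, fix every heart intact and get RNA from spare sections. Compact wall and trabeculae are distinct by then, and you should precede most deaths from wall defects. Expect only three to eight transgenics, each a different insertion, so splitting them blind between methods could leave too few for either.

Confirm how the core counts days, and practise on two ordinary litters first. Prelabel a fixative tube and genotyping tube for each embryo.

Take one recipient at a time, keeping embryos in separate wells of ice-cold PBS. You dissect while the student handles labels and records. Save rinsed yolk sac for PCR, cleaning forceps between embryos. Photograph each at fixed magnification, noting oedema or haemorrhage, and genotype dead ones too. If those are your transgenics, try E11.5 next.

Leave the heart in the chest, where you can't nick it. Remove the head and lower abdomen, rinse in PBS with 50 mM KCl to arrest in diastole, and fix overnight in 4% paraformaldehyde at 4°C. Paraffin embed positives and matched littermates, cut transversely, and measure compact and trabecular layers separately, blinded, at matched levels.

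Fix the head and abdomen in the same tube and keep them. Some Nkx2-5 enhancers are also active in pharynx, thyroid, stomach and spleen, and a growth factor might make even brief expression matter, so you may want to check those later.

Use neighbouring heart sections for Bmp10 in situ, or scrape the ventricles for short-amplicon qPCR. If you need RNA-seq, request a second injection and freeze those ventricles individually.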